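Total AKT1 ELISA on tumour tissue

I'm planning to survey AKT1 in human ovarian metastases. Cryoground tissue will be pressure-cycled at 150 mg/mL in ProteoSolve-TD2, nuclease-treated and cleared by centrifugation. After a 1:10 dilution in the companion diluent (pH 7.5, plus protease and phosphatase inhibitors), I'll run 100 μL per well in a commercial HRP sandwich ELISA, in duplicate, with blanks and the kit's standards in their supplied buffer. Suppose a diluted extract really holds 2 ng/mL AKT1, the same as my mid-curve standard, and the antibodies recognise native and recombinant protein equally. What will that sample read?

It should read about 2 ng/mL, like the matching standard. The one difference is that the sample carries some extraction buffer, which could in principle weaken antibody binding or inhibit the peroxidase. However, it has been diluted tenfold into a near-neutral diluent intended for it, so little effect on capture is likely. In a normal sequential sandwich ELISA, the buffer and inhibitors are also washed out before the HRP conjugate and substrate arrive, leaving them little chance to affect colour development. The straightforward expectation therefore holds: roughly 2 ng/mL within ordinary assay scatter, corresponding to 20 ng/mL in the undiluted extract.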